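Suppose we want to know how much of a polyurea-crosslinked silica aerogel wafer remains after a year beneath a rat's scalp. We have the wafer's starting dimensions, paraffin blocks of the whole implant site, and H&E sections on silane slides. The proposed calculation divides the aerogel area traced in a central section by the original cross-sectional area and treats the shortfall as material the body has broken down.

The traced area equals A × c × r, where A is the area at retrieval, c the fraction surviving processing, cutting and transfer, and r the fraction staying attached through staining. Tracing estimates A only when both fractions approach one. Good sections achieve this for c. On silane, poly-L-lysine or Superfrost, however, early detachment can make r zero, so even an intact wafer leaves a gap. Therefore, recut onto egg albumin-coated glass, which can retain it through coverslipping. Evidence being scant, verify r by comparing areas before dewaxing and after mounting.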